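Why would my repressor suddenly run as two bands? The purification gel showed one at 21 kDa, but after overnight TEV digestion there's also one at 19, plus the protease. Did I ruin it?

No, almost certainly not. A His tag with its linker and TEV site is typically 2 to 3 kDa, so the 19 kDa band is very likely your cleaved repressor and the 21 kDa band is protein that hasn't been cut yet. The released tag is too small to see on most gels.

To confirm, pass a little over nickel resin in about 20 mM imidazole and run the flow-through and eluate beside undigested protein. The 19 kDa band should flow through, while the 21 kDa band and His-tagged TEV stay bound.

These are the usual reasons for a partial digest, likeliest first:

- There was too little active TEV. Add fresh enzyme at about 1:20 by mass, and give it two hours at room temperature, if your protein tolerates that, then another night at 4 °C.
- The buffer slowed it down. High imidazole, high salt and a lack of reducing agent can all contribute, so dialyse into 20 mM Tris pH 8, about 200 mM NaCl and 0.5 mM TCEP while it digests.
- The site is partly hidden, by aggregation or by sitting too close to the folded protein. Suspect this if fresh TEV in good buffer changes nothing. Gel filtration will reveal aggregates, and a few extra linker residues usually fix a cramped site.

Once it's mostly cut, put the whole batch over nickel and take the flow-through on to gel filtration. It's worth pushing the digest close to completion first, because many repressors are dimers, and a cleaved subunit paired with a tagged one will stick to the column. Keep the eluate until you've seen the gel.

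If it won't go any further, collect what has cleaved, or use tagged protein, which often binds DNA perfectly well. I'd only suspect unwanted clipping if more bands appear or the 19 kDa band also forms without TEV, in which case intact mass spectrometry will help locate the cut.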